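Long-established laboratory stocks have losses and activities unrelated to the reasons we use them, and these are easily mistaken for experimental findings.

The liver cancer line HepG2 barely expresses the common chromatin enzyme NSD1. An attempt to knock it down will probably change little, which invites a round of transfection troubleshooting when the explanation lies in the starting cells.

Standard laboratory yeast has a defective regulator, Hap1, that leaves free heme high. A sensor chosen to suit that yeast is usually almost empty in strains with working Hap1, so further decreases go unseen. Both assays lose their room to respond before the experiment begins. Users of our gel service should keep this in mind for cases like the following.

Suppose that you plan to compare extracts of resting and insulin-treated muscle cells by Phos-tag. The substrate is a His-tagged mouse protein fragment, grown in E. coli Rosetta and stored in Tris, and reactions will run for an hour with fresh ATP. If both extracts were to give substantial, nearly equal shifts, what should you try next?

Here the unexamined stock is the expression strain, and the room to respond is the supply of unmodified substrate. If much is already shifted, both lanes will read high and the fold difference will shrink, suggesting that insulin does little. The possible trouble is an extra activity rather than a missing one, so its product can be removed.

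Recombinant fragments with no kinase domain can come out of E. coli phosphorylated, probably by bacterial enzymes. The evidence is narrow and may not extend to your protein. Before adjusting the stimulation, send us substrate alone, with and without phosphatase, for Phos-tag and ordinary gels. If a Phos-tag-specific band fades with treatment, dephosphorylate the batch with untagged alkaline phosphatase, unless your kinase requires priming. Repurify on Ni-NTA and check what remains. Repeat both reactions from that batch, and subtract each one's time-zero shifted fraction from its endpoint.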